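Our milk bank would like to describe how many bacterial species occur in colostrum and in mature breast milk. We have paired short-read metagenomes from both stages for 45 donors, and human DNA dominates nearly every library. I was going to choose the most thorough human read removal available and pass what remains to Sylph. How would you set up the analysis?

Treat filter stringency as something that could decide your answer. Unpaired, very-sensitive-local Bowtie2 can shrink nasal species counts by roughly two-thirds, even after earlier cleaning, while composition and simulated viral recovery hardly change. Milk may behave differently, so measure it.

Process every library against T2T-CHM13 using those settings and also using end-to-end defaults. Require both mates to survive, and hold Sylph's settings constant. Each sample's loss is one minus the ratio of its sensitive count to its default count. Present both, since either could be biased, and check whether the difference between stages holds under each.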